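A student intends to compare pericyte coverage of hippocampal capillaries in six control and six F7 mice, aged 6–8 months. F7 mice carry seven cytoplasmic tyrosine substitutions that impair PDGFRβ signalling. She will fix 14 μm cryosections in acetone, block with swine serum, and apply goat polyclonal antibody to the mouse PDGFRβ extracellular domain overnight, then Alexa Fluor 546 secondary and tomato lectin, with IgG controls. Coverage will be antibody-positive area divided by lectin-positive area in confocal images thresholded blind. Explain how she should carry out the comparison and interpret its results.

My first thought is that she is identifying pericytes by the very protein that is mutated, so weaker staining could pass for fewer cells. But the substitutions are cytoplasmic, while the polyclonal antibody recognises several epitopes on an unchanged extracellular domain. Recognition should be the same. Could abundance differ? These point mutations remove signalling docking sites from a receptor still expressed from its own locus, and I see no particular reason for its level to collapse. She is also measuring thresholded area, so brightly stained processes would have to dim enough to disappear. A modest expression change might alter the size of the difference, but is unlikely to create a substantial one.

Then I consider the denominator. Tomato lectin can label microglia, and mutant capillaries may differ in width or density. Dividing by vessel area largely handles density, and microglia are usually distinguishable from tubes. Producing a false one-third drop in coverage would take 50% more lectin area, which she would readily see.

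I would go ahead as planned. She should stain matched hippocampal levels from both genotypes together, keep acquisition settings and stack depth constant, and apply one threshold rule informed by the IgG controls. She should select capillaries under roughly 6 to 8 μm across, excluding larger vessels with smooth muscle, and measure the PDGFRβ signal associated with them. Fields should be averaged to one value per mouse for a comparison of six against six.

I expect lower coverage in F7 mice, and would read it as a real reduction in pericyte coverage resulting from impaired PDGFRβ signalling. CD13 staining would offer optional corroboration. The ratio won't distinguish fewer pericytes from smaller processes, and a single age won't separate a developmental deficit from later loss.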